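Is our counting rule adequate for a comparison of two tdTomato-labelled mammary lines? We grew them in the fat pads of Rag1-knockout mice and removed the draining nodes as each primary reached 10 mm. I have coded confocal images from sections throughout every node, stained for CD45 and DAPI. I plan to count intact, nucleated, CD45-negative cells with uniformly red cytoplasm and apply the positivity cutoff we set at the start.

Your hosts are Rag1 knockouts, which settles the main concern. In immunocompetent mice, CD45-negative follicular dendritic cells retain tdTomato, apparently in antibody complexes, and must be identified with CD21/35 and IgD. Your mice lack mature B cells, antibodies and developed follicular dendritic networks, so those extra stains are unnecessary. Macrophages will still ingest tumour material, but requiring CD45-negative cells with uniformly red cytoplasm deals with that. Your primaries are already matched for size. Count as planned, apply your cutoff and compare the proportion of positive mice between the lines.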